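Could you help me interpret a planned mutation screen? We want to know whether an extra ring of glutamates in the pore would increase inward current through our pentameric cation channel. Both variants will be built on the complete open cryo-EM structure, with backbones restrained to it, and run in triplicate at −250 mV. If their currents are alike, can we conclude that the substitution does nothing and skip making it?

Both models inherit the same rigid surroundings upstream of the site you are changing. Wherever delivery is the slow step, improving a later step makes little difference, so a shared error can hide an effect instead of cancelling out.

Your glutamates act in the pore, but delivery may depend on the extracellular fenestrations. These can be constricted in an otherwise open cryo-EM structure, and locking them in place can lower inward current severalfold and make the channel appear to rectify. Both variants might then report the same limited supply, and you could abandon a useful mutant.

A null result will be much more informative if the entry routes have relaxed beforehand. Give each variant about four 1 µs runs free of voltage and backbone restraints, with weak restraints keeping the agonist bound. Wait for the fenestration radii to become steady, then choose two or more snapshots per variant with hydrated pores, before calculating any currents. Hold each backbone to its snapshot at 5 kcal/mol/Å², add positive voltages to expose rectification, and judge the mutation's effect against the spread between snapshots.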